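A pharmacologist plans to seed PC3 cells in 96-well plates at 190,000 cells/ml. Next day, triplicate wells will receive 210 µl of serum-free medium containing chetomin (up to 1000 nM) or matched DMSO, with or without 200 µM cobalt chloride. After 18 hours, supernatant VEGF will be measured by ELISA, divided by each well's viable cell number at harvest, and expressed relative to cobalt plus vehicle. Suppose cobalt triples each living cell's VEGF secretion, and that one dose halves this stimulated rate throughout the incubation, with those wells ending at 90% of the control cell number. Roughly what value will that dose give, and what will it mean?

The VEGF in each supernatant reflects the secretion rate per cell multiplied by the average number of living cells over the 18 hours. If the unstimulated rate is 1, cobalt raises it to 3, and the chetomin dose lowers it to 1.5.

Nonspecific toxicity could lower VEGF by removing secreting cells, but explaining a halving that way would require losing about half of them for the whole incubation. These wells finish only 10% below control, and dividing by viable cell number largely corrects for that. Cell loss therefore cannot account for the effect.

A smaller issue is that VEGF accumulates throughout the incubation, whereas cells are counted only at the end. If the shortfall arises immediately, the normalised result is exactly 50%. If it develops steadily, the wells average about 95% of the control cell number, giving 0.5 × 0.95 / 0.90, or about 53%. If it occurs just before harvest, the result is 0.5 / 0.90, or about 56%. This spread is comparable to ordinary ELISA variation and does not alter the interpretation.

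The dose should give roughly 53% of cobalt plus vehicle, or about half, compared with about 33% for vehicle without cobalt. This represents a real reduction in VEGF secretion per living cell, removing roughly 70 to 75% of the cobalt-induced increment if basal secretion is unchanged. It is consistent with chetomin inhibiting HIF-dependent transcription, and the chetomin wells without cobalt will show how far the effect is selective for stimulated secretion.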